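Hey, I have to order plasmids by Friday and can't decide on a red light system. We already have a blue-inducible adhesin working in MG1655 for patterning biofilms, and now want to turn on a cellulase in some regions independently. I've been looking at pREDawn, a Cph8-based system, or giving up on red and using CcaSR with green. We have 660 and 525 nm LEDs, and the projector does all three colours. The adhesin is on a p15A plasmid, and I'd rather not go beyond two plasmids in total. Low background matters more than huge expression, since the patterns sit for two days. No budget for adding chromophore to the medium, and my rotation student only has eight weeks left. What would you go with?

I'd go with CcaSR, assuming your adhesin runs on pDawn, as the usual Ag43 patterning construct does. pREDawn shares FixJ and the cI inverter with pDawn, so the two wouldn't be independent in one cell: either output would need both lights to express strongly. If your adhesin uses something unrelated, such as EL222, choose pREDawn instead, since it's one plasmid, makes its own biliverdin and needs only the cellulase cloned in. Check its response to your blue dose, though, and compare adhesion with and without red, since its cI is highest without red and can lower expression even from a circuit with no designed cI site.

CcaSR needs no supplement either, because ho1 and pcyA make its chromophore from haem. It has low background in its optimised versions, and your 525 nm LEDs switch it on while 660 nm switches it off. I'd skip Cph8, which needs an envZ knockout and an inverter to turn on in red.

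The catch is that CcaSR usually comes on two plasmids, one of them p15A, so you'll need to consolidate it.

1. By Friday, order the Tabor lab's optimised CcaSR plasmids from Addgene, along with assembly primers.
2. In weeks 1 to 3, put ccaS, ccaR, ho1, pcyA and the output promoter on one ColE1 backbone with a marker different from the adhesin's. Build GFP and cellulase versions in parallel. Changing copy number can raise leak, so try two or three ribosome binding site strengths for ccaR.
3. In week 4, test the GFP version alongside the adhesin under dark, blue, green, red and blue plus green for the full 48 hours. Projector green can contain enough blue to trigger adhesion, so add a longpass filter around 510 nm for that exposure if needed.
4. In weeks 5 to 8, pattern with blue, rinse, then project green where you want cellulase and red everywhere else. Check activity on carboxymethylcellulose agar with Congo red.

Confirm early that the cellulase gets out of the cells, since MG1655 secretes proteins poorly. Surface display also keeps the pattern sharper. If consolidation stalls by week 4, use pREDawn in a second adhesin-bearing strain only if the adhesin isn't pDawn-based; otherwise, prove the cellulase patterning with two-plasmid CcaSR alone.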